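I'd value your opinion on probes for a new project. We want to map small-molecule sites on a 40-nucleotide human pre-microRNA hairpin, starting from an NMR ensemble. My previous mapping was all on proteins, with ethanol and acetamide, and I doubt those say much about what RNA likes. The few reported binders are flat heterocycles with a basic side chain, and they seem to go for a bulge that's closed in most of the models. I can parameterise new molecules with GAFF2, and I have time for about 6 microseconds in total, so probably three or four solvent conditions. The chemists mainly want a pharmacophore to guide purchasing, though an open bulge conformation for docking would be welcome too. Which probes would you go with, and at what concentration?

I'd split your known binders into their parts, with aromatic probes to find stacking sites and a cation to place the side chain. These are the four conditions I'd start with:

1. Pyrimidine at 0.5 M maps stacking and acceptor positions, and is soluble enough to sample well.
2. Benzimidazole at 0.1 to 0.2 M adds a donor and a purine-sized face, making it your best chance of holding the bulge open. This exceeds its real solubility, so add repulsion between probes and check for clusters.
3. Methylammonium chloride at 0.2 M shows where the basic side chain should go. Use guanidinium instead if your binders carry amidines or guanidines.
4. 2-Aminopyridinium chloride at 0.1 to 0.2 M tests stacking, charge and paired donors together. Swap in your binders' own core if they share a small, soluble one.

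Even charged rings can stack with each other, leaving fewer free probes. Condition four may be dilute enough to avoid this, but check a short pilot for persistent stacks. If they form, add an uncharged dummy atom at each ring centre, with a Lennard-Jones term acting only between dummies. Start from Rmin = 12 Å and ε = 0.0001 kcal/mol, as you can for benzimidazole, and recheck mixing. This repulsion can also stop two probes sharing the bulge.

Give each condition six 225 ns runs, starting from the same three or so NMR models, including the most open. That leaves 0.6 microseconds for probe-free controls. OL3 with OPC water, 0.15 M KCl and GAFF2/AM1-BCC probes is a reasonable setup. Aromatic probes can pry helices apart, so weakly restrain the terminal base pairs' hydrogen bonds, watch the stem, and leave the bulge and its neighbours free.

For the pharmacophore, align locally on the pairs flanking the bulge, because hairpin bending smears a global map. Map ring centres, donors, acceptors and cationic nitrogens separately, and keep open and closed frames apart. Ignore stacking on the helix end. Cations will gather all along the backbone and major groove, so trust only reproducible peaks that exceed those on the ordinary stem and lie within side-chain reach of an aromatic site. Check that the result fits the reported binders before anyone buys compounds.

Bulge opening may be too slow for these runs. If you see none after the first third, drop condition four and spend its remaining time on base-flipping metadynamics with benzimidazole present, then cluster the open, probe-bound frames for docking.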